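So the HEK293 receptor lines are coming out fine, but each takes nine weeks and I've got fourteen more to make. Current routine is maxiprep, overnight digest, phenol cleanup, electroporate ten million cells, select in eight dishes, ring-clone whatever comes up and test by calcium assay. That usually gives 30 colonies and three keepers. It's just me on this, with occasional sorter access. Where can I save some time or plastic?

Your biggest saving is replacing ring cloning with selected pools. Lipofect 2 µg of uncut, transfection-grade miniprep DNA in one six-well well per receptor, select in one flask, and run the calcium assay at about three weeks. Batches of four or five are manageable alone.

If a pool responds well enough, freeze it and stop. Otherwise, sort single cells into two 96-well plates, gating on surface staining if you have a tag or antibody, and assay replica plates before expanding. Limiting dilution works when the sorter is booked.

With fourteen to go and only 10% keepers, I'd also consider a piggyBac vector with the receptor linked to puromycin resistance through an IRES. Subcloning costs about two weeks, but most survivors express, so pools often suffice. Choose Flp-In instead if you need a matched integration site.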